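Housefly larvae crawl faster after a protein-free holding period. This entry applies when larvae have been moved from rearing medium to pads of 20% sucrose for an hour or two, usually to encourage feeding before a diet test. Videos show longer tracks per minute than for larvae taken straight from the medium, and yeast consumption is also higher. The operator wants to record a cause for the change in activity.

The pads hold about 0.58 M sucrose, which may remove water from larvae while also withholding protein. In Drosophila larvae, 90 minutes at this strength roughly doubles drinking, and water alone restores normal crawling. Higher yeast consumption is therefore insufficient grounds for blaming the activity on protein. Houseflies may respond differently, so check as follows.

1. Split the held larvae. Leave half on sucrose and put half on paper wetted with plain water for 15 minutes.

2. Film both halves alongside fed larvae. This is the deciding comparison. Recovery on water implicates water balance, while any persisting difference may be nutritional.

3. Compare water intake after equal times on medium, sucrose and wet paper. Extra drinking confined to the sucrose group supports thirst.

4. Test appetite separately by adding 20% sucrose to complete medium. Normal yeast consumption afterward links the appetite to missing protein.

Keep all washes short and uniform, since soaking can erase the effect. If these checks are impossible, record the cause as unresolved between thirst and protein hunger.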